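A membrane protein's cysteine mutants can swap stability rankings when moved from membranes into detergent. This happens in the human cannabinoid receptor CB2, expressed in mammalian cells and purified in the detergent Façade-TEG with cholesteryl hemisuccinate. Replacing its palmitoylated tail cysteine with serine looks harmless in membranes but strongly destabilizes the purified receptor. The same change at a nearby cysteine, where no palmitate is detected, lowers the apparent melting temperature in membranes by about 8 °C, yet costs little stability in detergent. Screening in membranes and purifying only the winners would therefore keep the mutant that fares worse in detergent and discard the better one.

A likely reason for the defect in detergent is loss of the attached palmitate, although the side-chain change itself could instead weaken packing in a way that a bilayer masks. Why the other mutant is less stable in membranes is unknown. Whatever the causes, membrane stability does not tell you where palmitate sits, since it barely changes when the palmitoylated cysteine is replaced. If you need the site, tandem mass spectrometry of purified wild type and mutants, digested without reduction or alkylation, is a workable way to map it. The linkage is labile, so failure to detect it does not prove absence.

Before committing to a mutant chosen in membranes, compare it with wild type both in membranes and purified in the final detergent, matching cell batch, ligand, heating protocol and assay. See whether its standing relative to wild type changes by more than replicate scatter. Agreement vouches only for that mutant.

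A workable way to choose among candidates is to purify each one, including those that look worse in membranes, and rank them in the final detergent. Heat the samples, withdraw aliquots onto ice, and measure the fraction of starting activity that remains. For purified CB2 kept with the stabilizing agonist CP-55,940 at 10 μM, holding at 42 °C and assaying G protein activation separates the variants. The cost is one purification per candidate.

The reversal is known for one pair of mutants in one receptor and detergent system, and how often it occurs elsewhere isn't established. Replacing CB2's third tail cysteine, or all three together, gives consistent results in both formats. Ranking in membranes remains appropriate when the final experiment uses membranes. When the protein will be used in detergent, choose the construct by its stability in that detergent, and do not accept or reject a cysteine mutant on membrane stability alone.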